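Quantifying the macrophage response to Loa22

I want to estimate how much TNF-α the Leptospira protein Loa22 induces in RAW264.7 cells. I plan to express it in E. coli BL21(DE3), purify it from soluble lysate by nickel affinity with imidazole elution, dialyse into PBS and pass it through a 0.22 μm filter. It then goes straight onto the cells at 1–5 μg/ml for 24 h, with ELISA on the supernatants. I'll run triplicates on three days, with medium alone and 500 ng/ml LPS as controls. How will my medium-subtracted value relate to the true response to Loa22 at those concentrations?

At face value, subtracting medium leaves the TNF-α induced by Loa22. It actually leaves the response to everything in the preparation, and that will include E. coli LPS. Endotoxin routinely accompanies proteins through nickel columns, its aggregates stay inside dialysis tubing, and it passes a 0.22 μm filter.

Could the amount be too small to matter? RAW264.7 cells respond to roughly 0.1–1 ng/ml LPS. At 5 μg/ml protein, contamination of just 0.02% by mass supplies 1 ng/ml, and single-step preparations often carry much more. It rises with protein dose and recurs in every replicate, while neither of your controls reveals it.

Your value will therefore very probably overestimate the true response, and could be large even if Loa22 is inactive. Remove endotoxin with a Triton X-114 wash or polymyxin resin, or express in ClearColi, then measure what remains. Include an empty-vector mock purification and a proteinase K-digested sample, which should lose protein-dependent activity. Until then, you cannot assign the TNF-α to Loa22.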